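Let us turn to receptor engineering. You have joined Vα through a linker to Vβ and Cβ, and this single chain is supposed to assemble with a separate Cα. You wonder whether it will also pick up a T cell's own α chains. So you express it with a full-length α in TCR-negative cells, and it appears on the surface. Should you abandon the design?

You should not decide yet. Almost any α will do this when it has no alternative partner. Give it an unrelated full-length β, supply the intended Cα, and judge the mispairing that remains. To see it, disable your construct with a CDR3α point mutation, checking that with Cα it still reaches the surface but binds no multimer. Now add the intact parental α. If binding returns, that chain's Vα has taken over. Ask whether this survives both competitors, and, because the supporting evidence is slim, check again in primary T cells.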